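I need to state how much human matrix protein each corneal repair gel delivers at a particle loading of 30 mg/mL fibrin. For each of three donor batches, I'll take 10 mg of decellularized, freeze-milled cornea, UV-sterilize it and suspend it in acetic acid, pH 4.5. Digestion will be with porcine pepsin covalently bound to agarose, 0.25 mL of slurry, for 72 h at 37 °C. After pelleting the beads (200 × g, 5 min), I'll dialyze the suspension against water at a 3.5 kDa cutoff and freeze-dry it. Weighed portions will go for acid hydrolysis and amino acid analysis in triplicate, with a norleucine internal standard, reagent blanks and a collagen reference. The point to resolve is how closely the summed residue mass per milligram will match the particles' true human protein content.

Amino acid analysis counts residues regardless of species, so any porcine pepsin in the product would be scored as human protein. At typical loadings, 0.25 mL of slurry holds roughly a few tenths of a milligram to one milligram of enzyme, against 10 mg of cornea. Dialysis would retain escaped pepsin, but it is covalently attached, the conditions are mild, and agarose beads pellet readily. Shifting the result by 5% would require a large share of the enzyme to escape, or very poor matrix recovery. Leakage of a few percent would contribute roughly 1% or less. Whether such traces are immunogenic is a separate question from this mass measurement.

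Hydrolysis introduces a bias in the other direction. It destroys tryptophan and causes some loss of cysteine, methionine, serine and threonine, which norleucine does not correct. Corneal matrix is mostly collagen, however, with almost no tryptophan and little cysteine, so the shortfall should be a few percent, and the collagen reference will show its size. Hydroxyproline and hydroxylysine belong in the sum, since omitting them would lose roughly an eighth of the collagen mass.

Material is also lost with the beads and through the dialysis membrane. This lowers yield and may alter composition, but the weighed portions come from the finished powder, so those losses do not bias its protein content per milligram. Glycosaminoglycans and residual moisture add weight and are properly excluded from the residue sum.

The summed residue mass should therefore match the true human protein content closely, roughly within 5 to 10% and more likely slightly low. For each batch, multiply the measured milligrams of residues per milligram of powder by 30 mg/mL and by the gel volume, weighing the powder in the same moisture state as for gel preparation. For illustration, a fraction of 0.80 would mean 24 mg of human matrix protein per millilitre of gel.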